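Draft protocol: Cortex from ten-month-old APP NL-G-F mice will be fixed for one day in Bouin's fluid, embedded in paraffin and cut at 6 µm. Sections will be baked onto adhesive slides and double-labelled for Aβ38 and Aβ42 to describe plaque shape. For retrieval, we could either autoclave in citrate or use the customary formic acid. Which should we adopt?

Comments: Section loss is the familiar worry, but baking onto adhesive slides addresses it. More relevant is exposing a structure to harsh chemistry before judging its form, since weakly secured material may disperse.

Knock-in plaques can look diffuse, with smeared Aβ38, when formic acid follows paraformaldehyde, probably because that fixation is insufficient. Your tissue is fixed in Bouin's instead, and its plaques remain solid through the acid. Citrate, meanwhile, barely reveals Aβ42 in this line. Proceed with the customary retrieval.

1. Dewax and rehydrate the sections.
2. Treat them with 98% formic acid for four minutes, then rinse.
3. Double-label Aβ38 and Aβ42, and record plaque shape as planned.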